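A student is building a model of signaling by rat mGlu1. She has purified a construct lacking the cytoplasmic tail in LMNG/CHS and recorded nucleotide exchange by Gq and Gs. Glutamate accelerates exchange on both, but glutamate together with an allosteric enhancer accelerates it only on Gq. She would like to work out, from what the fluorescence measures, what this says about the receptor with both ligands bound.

Begin with the signal. Early in the reaction, the exchange rate for a given G protein is approximately

rate = background + R × Σ(pᵢ × kᵢ),

where R is the amount of functional receptor, pᵢ is the fraction in state i, and kᵢ describes how well that state activates the G protein.

Attributing the lost Gs response to the ligands alone assumes that these terms would be the same in a membrane. Yet micelles, even with CHS, may change the fractions or reduce R. The mechanism is unproven, but the equation shows how one response could vanish: if detergent depletes the states serving Gs when both ligands are bound, all the other responses can survive. Replicates and positive controls in detergent hold the environment constant, so they cannot expose its contribution. The environment must be varied, and the procedure follows.

1. Protect R. Determine the temperature that leaves half of radioligand binding after 30 minutes, and stay well below it.
2. Vary the ligands. Give each G protein no ligand, glutamate, enhancer, and both, titrated to saturation. Start at 20 nM receptor, 100 nM heterotrimer and 100 nM BODIPY-FL GTPγS for 10 minutes at 15 °C.
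3. Vary the environment, which matters most. Run that panel again with the same preparation in 12% bicelles of 2.8:1 DMPC:CHAPSO. Because basal exchange may also change, use Dunnett's test against each environment's ligand-free control.
4. Extend the comparison to cells, reading IP1 for Gq and cAMP for Gs. Include the ligand pair, coexpress a transporter to lower ambient glutamate, and test full-length receptor, since the tail can affect coupling.
5. Draw the inference. Recovery in lipid makes the loss environment-dependent. Persistence in lipid and cells supports selection by the ligands. Without those data, report a loss in LMNG/CHS that may reflect the absent bilayer and awaits testing in lipid.

The experimental basis for expecting rescue is slim, so step 3 must settle it for this receptor. Recovery would still allow distinct active conformations, and it would not demonstrate Gs coupling in neurons.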